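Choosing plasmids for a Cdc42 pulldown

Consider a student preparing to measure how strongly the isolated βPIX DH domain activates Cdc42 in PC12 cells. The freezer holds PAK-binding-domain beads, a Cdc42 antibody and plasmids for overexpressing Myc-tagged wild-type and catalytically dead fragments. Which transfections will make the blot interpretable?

Include the Myc tag alone. Overexpressed dead βPIX DH raises active Cdc42 in PC12 cells, likely by releasing endogenous exchange factors from inhibition by myosin II, so a mutant baseline conceals shared activation.

Because laboratories' results differ, compare mutant and tag in your own cultures, matching transfection and harvest times. Measure active over total Cdc42; any reproducible shift means the mutant is not inert. Compare myosin IIB per endogenous βPIX too, for example by immunoprecipitation with an antibody recognising a site outside DH. Report both fragments relative to the tag.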